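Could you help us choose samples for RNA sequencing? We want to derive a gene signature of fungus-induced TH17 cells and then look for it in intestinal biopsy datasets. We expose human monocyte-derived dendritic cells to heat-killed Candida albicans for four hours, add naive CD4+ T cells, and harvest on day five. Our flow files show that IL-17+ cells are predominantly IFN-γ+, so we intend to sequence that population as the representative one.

Establish that the population is representative before paying for libraries. At four hours, dendritic cells have yet to activate the TGF-β that limits IFN-γ. Your signature could therefore capture early T cell addition, and every biopsy score would inherit that error.

1. Using matched donors, prepare unstimulated cells and cells primed for 4 h or 48 h. Add T cells 1:1 and restimulate after five days.
2. Include 4 h wells containing active TGF-β1 (20 ng/ml) and 48 h wells containing TGF-β receptor II blocking antibody (5 µg/ml).
3. Track active TGF-β with reporter cells, including when T cells enter. The timing evidence is thin, so verify it in your hands.
4. Record overall IL-17+ frequency and the proportion of those cells expressing IFN-γ.

If waiting or supplementing reduces that proportion to around a fifth, and blockade raises it, sequence IL-17+ cells from both schedules. Label each signature by priming time, and check whether IL10, MAF and PTGDS gain over IFNG, TBX21, IL1R1 and CXCL3 at 48 h. A biopsy match will not itself demonstrate pathogenicity.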